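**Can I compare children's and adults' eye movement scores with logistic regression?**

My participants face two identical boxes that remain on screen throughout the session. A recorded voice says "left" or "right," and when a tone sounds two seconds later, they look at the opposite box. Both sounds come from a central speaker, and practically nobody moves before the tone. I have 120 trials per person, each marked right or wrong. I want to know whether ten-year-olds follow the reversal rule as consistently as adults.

Your two-second wait between instruction and response settles this, particularly as nothing ever flashes at the side. Your planned analysis is suitable.

Overall accuracy becomes hard to interpret in look-away tasks when people move shortly after a sudden peripheral cue. That cue pulls the eyes toward it, at around 100 ms under time pressure and often at 160–250 ms without it. Groups can then score differently just because they respond at different moments, and you need curves of accuracy against cue-to-saccade time. Your display has no such onset, and your participants have ample time to interpret the word.

Fit a mixed logistic model such as `correct ~ age_group + (1 | participant)`. Report each group's accuracy and the odds ratio with its confidence interval. Describe the outcome as consistency in following the rule, since the task does not measure resistance to visual capture.

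Those timing figures are not consistent across laboratories, so take a quick look at whether your faster and slower responses are similarly accurate. You have no need to redesign the experiment.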